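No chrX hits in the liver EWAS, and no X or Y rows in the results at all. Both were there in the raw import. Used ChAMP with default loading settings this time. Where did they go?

ChAMP almost certainly removed them during loading. champ.load() defaults to filterXY = TRUE, so X and Y were never tested. Reload with:

myLoad <- champ.load(directory = "your_idat_folder", arraytype = "450K", filterXY = FALSE)

Change arraytype if you used EPIC. If you call champ.filter() separately, set filterXY = FALSE there too, since it has the same default. The original console log, if you kept it, should report how many probes that filter removed.

Then work through the following:

1. Confirm that they are back by matching rownames(myLoad$beta) to the manifest and counting by chromosome. Before filtering, 450K has about 11,200 X and 400 Y probes, and EPIC v1 has about 19,000 and 500. Expect somewhat fewer after the SNP and multi-hit filters, which should stay on.
2. If X returns but Y is mostly missing, check detection filtering. The default ProbeCutoff = 0 drops a probe that fails in any retained sample, and most Y probes fail in females. Loading males separately for Y is the simplest fix.
3. Compare recorded sex with minfi's getSex() on the raw data, and resolve mismatches, because even a few swaps can distort X results.
4. Rerun normalization and everything downstream. ChAMP's default BMIQ works within each sample, which avoids forcing male and female distributions to match. If you use ComBat, protect sex as well as your phenotype.
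5. Fit X separately in males and females, because X inactivation gives them different baselines and variances, and fit Y in males only. Combine the X estimates by meta-analysis where they agree, and recalculate FDR over the full set of tests. Borderline autosomal hits may shift slightly.

If the probes survive loading but still miss the results, repeat the chromosome count after each step, looking particularly at annotation merges and exclusion files. You can also pass the normalized M values directly to limma. When exporting from champ.DMP(), set adjPVal = 1, since it otherwise returns only significant rows and an untested chromosome looks just like one with no hits.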